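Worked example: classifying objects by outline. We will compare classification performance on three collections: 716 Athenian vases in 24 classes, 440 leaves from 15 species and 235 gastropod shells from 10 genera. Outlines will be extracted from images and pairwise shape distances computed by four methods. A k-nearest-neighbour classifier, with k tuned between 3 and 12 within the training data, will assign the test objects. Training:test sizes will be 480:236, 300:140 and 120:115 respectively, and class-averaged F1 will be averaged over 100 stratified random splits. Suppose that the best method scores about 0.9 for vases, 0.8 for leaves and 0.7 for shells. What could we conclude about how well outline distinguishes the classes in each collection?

If I imagine these scores misleading me despite sound tuning and splitting, my first suspect is training size, because all 100 splits preserve that imbalance. The vases have four times as many training objects as the shells. But a nearest-neighbour classifier depends mainly on examples per class, and those average 20 for vases, 20 for leaves and 12 for shells. The vases therefore have no such advantage over the leaves, and they face more competing classes.

The shells are somewhat disadvantaged, although tuning lets k fall to suit their smaller classes. Could going from 12 to 20 examples lift 0.7 to 0.9? That would mean removing about two-thirds of the shortfall with less than twice the data, which seems unlikely. My rough expectation is a gain of a few points, which could narrow the gap to the leaves.

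I also wonder whether picking the best of four methods flatters the scores. With so few candidates and averaging over many splits, that optimism should be small beside gaps of 0.1, and it applies to every collection.

I would conclude that outline distinguishes the vase classes very well, the leaf species well and the shell genera moderately well, all far above chance levels of roughly 0.04, 0.07 and 0.10. The larger vase training set does not explain away its lead. That ordering describes these collections, labels and methods, with the leaf-shell gap the least secure, and 0.7 need not be the limit of what shell outlines can reveal.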